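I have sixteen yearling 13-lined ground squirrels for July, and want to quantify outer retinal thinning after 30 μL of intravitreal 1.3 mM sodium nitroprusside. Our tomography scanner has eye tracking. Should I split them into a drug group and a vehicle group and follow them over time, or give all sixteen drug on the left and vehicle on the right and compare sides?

Your second design puts every control inside a treated animal. That buys precision as long as the effect stays local. If it doesn't, the yardstick shrinks along with the thing being measured, and more animals won't correct the error.

Your yardstick would be the right retina, and nitroprusside at this concentration can injure a ground squirrel's vehicle-injected eye too. The reason is unknown. Comparing sides could therefore understate the thinning, and an animal with equal damage in both eyes would pass for a nonresponder.

Split them, at random. Give the drug group nitroprusside in one eye and vehicle in the other, allowing for some true nonresponders, and give the controls vehicle in both. Scan before injection and assess thinning on days 14 and 21, as a fraction of each eye's starting thickness. Your effect is mean loss in drug-injected eyes minus mean loss in controls, counting each animal once. Report the fellow eyes against those controls as well.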